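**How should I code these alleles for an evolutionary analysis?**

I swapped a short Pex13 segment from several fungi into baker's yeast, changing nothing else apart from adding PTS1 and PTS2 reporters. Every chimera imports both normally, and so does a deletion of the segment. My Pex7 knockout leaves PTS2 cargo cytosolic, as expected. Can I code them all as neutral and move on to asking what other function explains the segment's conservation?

**Best answer:** For now, code them as "no defect detected at native Pex7". Import could still explain the conservation. Yeast can carry enough surplus Pex7 to deliver cargo despite poor recycling, and your knockout says nothing about the size of that surplus.

Make Pex7 scarce and score again. Put a tetracycline-responsive riboswitch immediately before its start codon in every strain, including wild type, and treat them identically. Aim for roughly a tenth of normal protein, matched across strains by blotting. That target rests on one motif, so adjust it until your wild type still imports well. Compare organelle-to-cytosol ratios at both levels. An allele that loses PTS2 import while keeping PTS1 import should be coded "defective when carrier is limiting".

Also fractionate the original strains and measure the share of Pex7 that pellets with organelles. An increase suggests that the carrier gets stuck even while its cargo looks fine.

Run your analysis on those scores, or you may spend a year seeking a second function that the segment never had.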